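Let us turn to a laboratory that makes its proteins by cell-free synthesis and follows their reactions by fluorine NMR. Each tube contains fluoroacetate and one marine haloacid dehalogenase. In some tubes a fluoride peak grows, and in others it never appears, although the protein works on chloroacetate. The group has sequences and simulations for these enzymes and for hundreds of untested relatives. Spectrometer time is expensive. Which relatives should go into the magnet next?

You might reason that fluorine is small, so the narrowest simulated pockets should win. Yet nondefluorinators have narrow pockets too, and they share branches of the family tree with defluorinators. Whatever detector you use, part of the specificity lies away from the active site, particularly at the C-terminus. So turn your spectra into yes-or-no labels, align the complete sequences, encode each varying residue as an indicator, and train a random forest. Queue a diverse set of its favorites. Its track record is short, so run several unlikely candidates to see whether the ranking holds.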